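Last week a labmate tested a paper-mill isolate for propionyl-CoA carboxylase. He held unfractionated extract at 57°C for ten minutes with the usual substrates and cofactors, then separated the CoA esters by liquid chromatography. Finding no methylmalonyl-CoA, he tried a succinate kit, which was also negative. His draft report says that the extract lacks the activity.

Both negatives could have one cause, so the conclusion is premature. Methylmalonyl-CoA can hydrolyze in hot extract before it either accumulates or reaches the mutase. The fixed carbon then sits in free methylmalonate, which neither test measured.

The essential revision is to measure that acid. He should substitute ¹³C-labeled bicarbonate and collect samples at the start, midpoint and end of the incubation. After stopping them without hot acid and drying under nitrogen, he should derivatize for half an hour at 70°C in equal volumes of MTBSTFA and dry acetonitrile. On GC-MS, labeled methylmalonate appears at m/z 290. Natural isotopes contribute roughly a quarter of the 289 signal there, and an unlabeled standard gives the exact correction. He also needs a succinate standard, because the two acids are isomers.

He can report activity qualitatively if excess label builds over time and disappears when either ATP or propionyl-CoA is omitted.

How widely this loss occurs among thermophiles is uncertain. Adding methylmalonyl-CoA to his extract at 57°C will test it. Persistence would support his original measurement, while disappearance without methylmalonate would point toward later products.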